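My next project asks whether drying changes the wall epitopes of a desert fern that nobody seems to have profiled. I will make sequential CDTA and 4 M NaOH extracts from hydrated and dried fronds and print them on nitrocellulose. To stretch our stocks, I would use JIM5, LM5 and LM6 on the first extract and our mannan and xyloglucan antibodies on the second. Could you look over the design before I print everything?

Run a pilot with every antibody on both extracts, from both hydrated and dried fronds. In spikemoss, most homogalacturonan, galactan and arabinan signal can lie in the NaOH extract, where JIM5 still binds despite the loss of methyl esters. For your fern that is only a risk, but your layout would hide it. Hemicelluloses can stray too, as ripe mango and banana give more mannan signal in CDTA.

Print dilutions and compare unsaturated signals per equal starting mass of wall. Whether JIM5 binds after alkali depends on the material, so try LM19, which detects unesterified homogalacturonan, next to it on the NaOH extract. Use LM19 there if it alone binds. Test unexpected spots by pretreating arrays with rising doses of a polymer-specific enzyme, with buffer controls.

A faint extract does not show that the wall lacks a polymer. Before describing any fronds as low in pectin, assay galacturonic acid in the starting walls, extracts and residue.

Drop an antibody from an extract only if its signal there is consistently negligible in both treatments. Otherwise, keep probing both.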